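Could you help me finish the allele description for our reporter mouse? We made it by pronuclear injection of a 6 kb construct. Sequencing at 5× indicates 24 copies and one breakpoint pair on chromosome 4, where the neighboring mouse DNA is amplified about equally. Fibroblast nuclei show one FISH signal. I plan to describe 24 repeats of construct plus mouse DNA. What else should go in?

First split those 24 copies by arrangement, using a Southern blot with a construct probe and an enzyme that cuts the construct once. Copies joined head to tail will run at 6 kb. Copies separated by mouse DNA will run at sizes you can predict from your breakpoints. The proportion of signal in the latter bands, times 24, estimates your mapped array. Add a digest that leaves the construct uncut to check for free circles.

Your present evidence cannot make this split. A construct-only concatemer touches mouse DNA just twice, so 5× sequencing may overlook it. It could share the FISH signal, and its copies could hide within the error of your depth comparison.

Next, do fiber-FISH on counterstained, combed DNA from the same animal, labeling construct and flank differently. Examine about a hundred construct-positive molecules, with or without flank. Since breakage shortens arrays, compare the largest alternating counts with your blot estimate, and avoid treating fiber frequencies as copy shares.

Describe each arrangement separately. Any concatemer will need further mapping before you place it on chromosome 4.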